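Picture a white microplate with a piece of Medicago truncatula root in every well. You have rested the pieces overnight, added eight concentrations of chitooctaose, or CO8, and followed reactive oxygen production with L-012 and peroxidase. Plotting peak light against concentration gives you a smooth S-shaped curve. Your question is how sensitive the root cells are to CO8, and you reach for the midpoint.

That midpoint can understate their sensitivity, because root chitinases destroy about half your CO8 in ten minutes. Rinsing will not stop fresh secretion. So give the roots 1 mM acetazolamide for thirty minutes, and include it again, at the same concentration, with the CO8. Slowing digestion during exposure gives a stronger burst, and calcium responses start earlier and at lower doses. Run a solvent-matched series alongside, subtract each series' blank, and report both midpoints. Protection is incomplete, and the size of any midpoint shift is something you must measure.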